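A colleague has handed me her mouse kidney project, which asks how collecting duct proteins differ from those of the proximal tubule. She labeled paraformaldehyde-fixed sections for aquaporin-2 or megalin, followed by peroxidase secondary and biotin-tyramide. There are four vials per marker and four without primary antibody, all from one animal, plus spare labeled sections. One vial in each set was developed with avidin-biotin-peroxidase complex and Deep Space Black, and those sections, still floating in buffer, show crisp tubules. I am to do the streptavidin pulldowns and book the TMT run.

The biotin in these samples is bonded covalently to protein, while the avidin covering it is a protein that hot detergent can denature. That is the likely, though unproven, reason such stained tissue can still be enriched. Shelving the black vials would feel cautious, but standard error goes as 1/√n, so mine would grow by about 15%. I'll aim to run all twelve.

The evidence is slim and comes from brain, so I'll first stain part of the spare kidney and take it through the following steps beside unstained portions.

First, I'll confirm from her records that all vials were biotinylated alike, with tyramide titrated for contrast from around 3 µM, then quenched for an hour in 3% hydrogen peroxide and washed. My test sections will get 30 minutes of the avidin complex, a wash and the same chromogen, and will stay unmounted.

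Second comes the step I mustn't shorten. Each sample gets sonicated by itself in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then spends an hour at 99 °C. I want milligrams of protein, since I can't assume that tiny inputs behave the same way.

Third, I'll spin out debris, level the protein inputs, reduce and alkylate. After diluting to 2% SDS, I'll bind to streptavidin beads, wash and digest in place. Every digest gets its own randomly drawn channel, with staining noted.

Last, I'll ask whether the black samples fall among their own groups on a PCA plot and a clustered heatmap, and whether their totals are comparable before normalization. Ratios between unstained samples give me the yardstick for noise. If stained-to-unstained log ratios sit consistently outside it, I'll include staining in the model or exclude those samples. Otherwise they stay.

My report will say that these are technical replicates and that subtle effects on single proteins could go unnoticed.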